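To a modeller, scrambling a trained network's connection strengths seems a clean test of learned wiring. Yet scrambling can also deprive heavily driven neurons of inhibition, probably destabilising them. A random network with the right overall balance can perform almost as well as the trained one.

A biochemist meets a similar difficulty when replacing phosphorylation sites with alanine. Nearby binding motifs can weaken, probably because the partner also touches the replaced residues. Small losses accumulate and are blamed on missing phosphate. The mechanisms differ, but each manipulation removes more than its target.

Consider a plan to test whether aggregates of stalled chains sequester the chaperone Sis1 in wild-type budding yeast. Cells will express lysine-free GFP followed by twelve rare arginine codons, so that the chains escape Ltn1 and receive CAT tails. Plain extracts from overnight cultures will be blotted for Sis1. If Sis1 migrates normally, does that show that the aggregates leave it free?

The argument rests on a heavily altered component behaving normally in every other respect. Where properties depend on the same parts, that cannot be presumed. The replaced lysines correspond to the replaced phosphorylation sites, and carrier abundance, like network stability, is the background condition at risk. Unlike those cases, this one invites a false dismissal: Sis1 could look free because there was little to trap it.

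Tailing does not guarantee detectable aggregation. Lysine-free GFP accumulates poorly, possibly because it misfolds and is destroyed, and this construct yields no visible aggregates in plain extracts. Substitute HA-tagged, lysine-free Protein A ZZ on a ribozyme-cleaved message, keeping the two together because their separate contributions are unknown. Verify that stop-codon versions with and without lysines are similarly abundant. Clear lysates at about 1,000 g for five minutes, blot the stack too, and interpret Sis1 only in samples showing a slow HA aggregate smear.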